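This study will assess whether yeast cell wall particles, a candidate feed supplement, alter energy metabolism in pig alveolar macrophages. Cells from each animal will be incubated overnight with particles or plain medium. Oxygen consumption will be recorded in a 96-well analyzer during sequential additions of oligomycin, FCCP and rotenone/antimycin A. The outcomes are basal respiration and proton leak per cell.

A pilot will determine the background subtraction. With heavy mycobacterial infection, macrophage oxygen use after FCCP and the inhibitors can overshoot baseline, turning both outcomes negative. Whether yeast particles do likewise is unestablished.

Each treatment will therefore have six wells with FCCP and six with vehicle on one plate. If their final rates match, standard calculations will apply. If FCCP wells finish higher, the study will retain both arms, and each treatment's mean final minimum without FCCP will be deducted from its last baseline (basal respiration) and its oligomycin minimum (leak).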